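A chemist in a hurry might declare a strand-swapping reaction dead when it is merely slow. Timings learned from pure DNA can be tenfold too optimistic when one strand is the synthetic mimic PNA, probably in part because its tighter pairs must be broken. A rule exported from familiar material makes unfamiliar material seem more like it than it is.

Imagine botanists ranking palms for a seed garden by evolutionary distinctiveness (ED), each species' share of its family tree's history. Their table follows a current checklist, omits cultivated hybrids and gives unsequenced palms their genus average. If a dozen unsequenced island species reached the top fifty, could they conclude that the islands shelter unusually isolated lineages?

Like the chemist's timings, those scores were learned elsewhere. They describe sequenced palms, and probably pass on distinctiveness that some island relatives lack. In vertebrates, group averages can run about 40% high, whereas another shortcut, sharing out relatives' scores, can run low. Results vary among labs, and for palms inflation is a suspicion to test. Still, the garden could end up favouring recent offshoots over ancient lineages.

The chemist can simply time the reaction, but botanists without sequences need another route before treating filled-in scores like calculated ones. They should generate many complete dated trees, placing each missing palm within its genus, and recalculate ED on all of them. They should then rank by the medians, count how often each island species makes the fifty, and seek independent divergence dates for doubtful ones.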